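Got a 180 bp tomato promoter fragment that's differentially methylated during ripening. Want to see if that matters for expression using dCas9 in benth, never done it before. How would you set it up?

I'd put the fragment in a dual luciferase reporter and test it separately with a targeted methyltransferase, such as dCas9-SunTag with the tobacco DRM2 catalytic domain, and a demethylase, dCas9 fused to the human TET1 catalytic domain. You want both because the leaf may methylate the reporter itself, leaving little to add. Use the native promoter containing your 180 bp, or the fragment upstream of a minimal 35S, to drive firefly luciferase, with Renilla on the same T-DNA for normalisation.

First check that the reporter works in leaves, comparing it with the vector lacking your insert. Ripening promoters may be nearly silent there, leaving nothing to repress. If so, co-express a likely activator, such as RIN or NOR, depending on the binding sites present.

Then test two flanking guides and a central one separately, since editing can be very local. Avoid the activator sites because dCas9 binding alone can block transcription. For each enzyme, compare active enzyme with targeting guides, active enzyme with scrambled guides, and catalytically dead enzyme with targeting guides. That last control separates editing from obstruction.

Use four to five week old plants and GV3101 in 10 mM MES pH 5.6, 10 mM magnesium chloride and 150 µM acetosyringone. Start at OD600 0.05 for the reporter and 0.3 for the effector and guides, since excess reporter copies can escape editing. Compare treatments within each leaf, rotate their positions across eight to ten plants, and harvest discs at days three and five.

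Save tissue from the same patches for bisulfite amplicon sequencing, since a negative result means little unless methylation changed. High methylation with scrambled guides makes TET1 the more informative test, while low methylation favours DRM2. If methylation represses, expect less light with DRM2 or more with TET1, only with the active, targeted enzyme. Expect the reverse if it supports expression. Check that the cytosines affected include those that change in fruit.

If targeting is inefficient, methylate the fragment in vitro, ligate it into the reporter and compare it with a mock-treated version in protoplasts. M.SssI does this well, though only for CG sites. A stable reporter line is slower but offers more realistic chromatin. These assays show whether methylation can affect the promoter, while proving a role in ripening will ultimately take targeting the native locus in tomato.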